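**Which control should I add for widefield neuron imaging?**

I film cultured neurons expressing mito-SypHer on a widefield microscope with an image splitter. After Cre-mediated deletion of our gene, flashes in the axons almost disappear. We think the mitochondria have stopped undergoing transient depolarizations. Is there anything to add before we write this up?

**Accepted answer**

The usual first move is to confirm with TMRM that a few flashes coincide with depolarizations. That overlooks depolarizations without flashes. A flash is the pH response, which a knockout can lose while depolarizing as often as ever.

Use your splitter to capture both probes together at 1 Hz or faster. Pick events from TMRM alone, then inspect SypHer at each onset. Report depolarization frequency and the fraction that flash for each genotype. Evidence across labs is mixed and neurons may differ, so check that control drops flash about nine times in ten or more.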